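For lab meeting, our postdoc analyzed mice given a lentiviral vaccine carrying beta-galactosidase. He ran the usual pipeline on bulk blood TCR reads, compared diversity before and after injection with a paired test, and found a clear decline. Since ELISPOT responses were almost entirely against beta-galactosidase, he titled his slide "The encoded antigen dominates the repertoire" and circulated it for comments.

The paired test establishes a change but leaves its cause open. Particles lacking any insert can produce a similar decline, perhaps tenfold, while ELISPOT sees only one cytokine and the peptides tested. Repeat the experiment alongside an empty-vector arm with identical production, dose, route and schedule. At equal sequencing depth, calculate D = exp(−Σ p ln p) over clonotype frequencies, and test whether log10(D_after/D_before) differs between arms. Examine clones above 1% and V/J preferences too, as these may differ when diversity does not. Until then, retitle the slide "Diversity declined after immunization."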